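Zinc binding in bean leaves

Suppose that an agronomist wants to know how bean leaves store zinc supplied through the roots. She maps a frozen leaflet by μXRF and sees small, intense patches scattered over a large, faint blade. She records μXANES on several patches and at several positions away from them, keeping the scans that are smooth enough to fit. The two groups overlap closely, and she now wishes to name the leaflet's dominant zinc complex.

Faint tissue can hold most of a leaf's metal. If nine tenths of the tissue has one fifth the concentration of the remainder, it contains nearly two thirds of the zinc. Yet its scans are the likeliest to be rejected as noisy. The surviving scans may all come from enriched cells, whose agreement cannot reveal how dilute zinc is bound.

The useful comparison is between the patches and a bulk XANES spectrum, which weights each form by its share of the metal. The agronomist should measure matched, intact, frozen leaflets with a broad beam and fit both kinds of spectra with common standards and calibration. She should also find each retained position on the thickness-corrected intensity histogram to learn what loading it represents.

If the bulk agrees with her points, she can generalize. If it differs, whole-leaf claims rest on the bulk, provided that handling has not altered it. The evidence for such differences is narrow and partly confounded by preparation, so she should treat both samples alike. Without bulk data, she can describe only her measured positions.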